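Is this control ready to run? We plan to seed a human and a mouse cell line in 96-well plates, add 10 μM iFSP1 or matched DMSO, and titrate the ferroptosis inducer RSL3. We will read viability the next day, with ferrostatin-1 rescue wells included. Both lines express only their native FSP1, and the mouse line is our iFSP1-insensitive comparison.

Best answer: You are relying on one species to ignore an inhibitor. That can fail when selectivity established in cells is assumed to hold for purified protein, where the margin may be limited. Isolated mouse FSP1, for example, is inhibited in the NADH/resazurin assay, with an IC50 near 13 μM against 0.33 μM for human. There, 30 μM hits both, and you would distinguish them near 2 μM using your own curves.

Your experiment uses living cells, however, which is where the label holds. At 10 μM, iFSP1 does not sensitize rodent cells to ferroptosis. Keep that dose, compare each line with its DMSO control, and run it as written.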